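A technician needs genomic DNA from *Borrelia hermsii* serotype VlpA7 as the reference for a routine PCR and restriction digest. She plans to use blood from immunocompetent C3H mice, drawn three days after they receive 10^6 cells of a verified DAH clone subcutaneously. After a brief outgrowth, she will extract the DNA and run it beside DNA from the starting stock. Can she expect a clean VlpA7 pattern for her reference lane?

Start with how the pattern is made. Each spirochete expresses the variable major protein gene at its expression locus, and gene conversion occasionally replaces that gene with another. PCR across the locus samples the whole population. If a fraction f of the cells has switched, the product contains roughly 1 − f parts founder and f parts variant. Extra digest bands or overlapping sequence peaks appear only when f exceeds the detection limit, L.

Next, consider when f exceeds L. Conversion needs no antibody, and in SCID mice there is no adaptive response to remove the founder. Most blood cultures taken from those animals ten days after this dose show both founder and variant. Anyone wanting one serotype from them should type the inoculum, early blood and late blood, before and after culture, to find where the mixture first becomes visible.

Now insert the conditions of this plan. The mice are immunocompetent, and the blood is drawn on day 3. For DAH in such mice at that time, routine typing detects no switching, so f is below L. That does not make f zero, but the DNA is intended for the very kind of assay that defines L. A variant too rare to give a band cannot spoil a reference lane, and a comparison of harvest days would add nothing.

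The ordinary procedure follows.

1. Collect the blood on day 3.
2. Grow it briefly, harvest in exponential phase, and extract the DNA.
3. Amplify the expression locus from this DNA and from the starting stock.
4. Run undigested and HindIII-digested products side by side as the usual identity check.

She can expect the VlpA7 pattern and should prepare her reference DNA on the planned schedule.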